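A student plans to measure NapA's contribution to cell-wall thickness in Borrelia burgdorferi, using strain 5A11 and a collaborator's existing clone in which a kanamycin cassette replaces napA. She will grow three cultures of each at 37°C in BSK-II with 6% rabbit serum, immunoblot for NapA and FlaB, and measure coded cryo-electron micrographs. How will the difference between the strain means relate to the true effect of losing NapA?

The comparison assigns every difference between the two strains to NapA, so I would first consider what else the clone carries. Borrelia readily loses plasmids during transformation and cloning, and a cassette can alter the expression of neighbouring genes. The immunoblot would reveal neither. To mislead her, though, such a change would have to alter wall thickness appreciably. The core peptidoglycan machinery is chromosomal, and the commonly lost plasmids matter mainly in ticks and mammals. Nothing here points to a polar effect on wall synthesis either. Confirming that the clone derives from 5A11 and obtaining its plasmid profile is a proportionate precaution.

A second possibility is that the mutant grows more slowly, so that harvesting on the same day compares different growth phases. That would matter chiefly if one strain had reached stationary phase, and collecting both at similar mid-log densities avoids it. Cryo-electron microscopy itself avoids the dehydration and staining that might affect a weakened wall differently, although its finite resolution makes the absolute width of such a thin layer approximate.

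I would expect the difference between strain means to be a reasonable estimate, in both direction and approximate size, of the effect of losing NapA under these culture conditions. It will include any indirect response of the cell to that loss, so it need not equal the thickness physically occupied by NapA. Complementation would strengthen the attribution, but she can proceed with the comparison as planned.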